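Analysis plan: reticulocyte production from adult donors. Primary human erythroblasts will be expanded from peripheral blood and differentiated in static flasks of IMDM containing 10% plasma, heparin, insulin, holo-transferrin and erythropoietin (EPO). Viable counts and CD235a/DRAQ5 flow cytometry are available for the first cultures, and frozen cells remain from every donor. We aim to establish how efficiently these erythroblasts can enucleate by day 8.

Basal medium will be included as an experimental factor, because IMDM alone could understate achievable day 8 enucleation by about half. Its nutrient and salt levels differ from those of blood, and 10% plasma does not make up for this. Agreement among donors cannot reveal a limitation that they all share.

Cells from at least three donors will be divided between IMDM and human plasma-like medium (HPLM) at equal density. Both arms will receive 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, which are sufficient supplements in HPLM. Insulin and heparin will be omitted, and medium will be refreshed on days 3 and 6.

The primary outcome will be day 8 yield, calculated as viable count × enucleated fraction ÷ cells seeded and compared within donors. CD235a-positive, DRAQ5-negative cells will be scored as enucleated, with cytospin confirmation. Counts will exclude extruded nuclei below about 7 µm.

Evidence favoring HPLM is still limited, so this comparison will determine our final choice. Existing measurements will be reported as specific to IMDM on day 8.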